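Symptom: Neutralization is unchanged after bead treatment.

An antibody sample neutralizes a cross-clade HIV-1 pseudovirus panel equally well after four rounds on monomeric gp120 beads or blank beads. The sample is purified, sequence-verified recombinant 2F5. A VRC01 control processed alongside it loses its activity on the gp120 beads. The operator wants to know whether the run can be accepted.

Accept the run. Surviving activity is ambiguous in broad plasma of unknown specificity, where N332-dependent antibodies may escape adsorption. Labs report this unevenly, so check such plasmas against single and double glycan knockouts in several backgrounds.

This sample, however, contains one known antibody. Because 2F5 binds the membrane-proximal region of gp41, which gp120 lacks, it should remain in solution. Removal of VRC01 shows that the beads work. Record the expected lack of depletion and continue without additional mapping.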